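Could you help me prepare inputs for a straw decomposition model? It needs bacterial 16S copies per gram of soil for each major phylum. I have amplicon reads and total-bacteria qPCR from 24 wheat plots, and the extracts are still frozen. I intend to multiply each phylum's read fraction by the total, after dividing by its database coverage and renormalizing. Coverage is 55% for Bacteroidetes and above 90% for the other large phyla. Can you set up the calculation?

Leave out the division by coverage. It would raise Bacteroidetes substantially, and they may already be overrepresented. Your model would then assign them too much of the decomposition.

Coverage describes a reference collection. In your tubes, read share is pᵢaᵢ / Σ(pⱼaⱼ), with p the initial share of gene copies and a the fold amplification. Any phylum amplifying above the community average gains reads, which a mismatched one can do under forgiving annealing or against worse-matched rivals. Establish the direction before building the inputs.

1. Recalculate coverage for your pair and one or two alternatives with a current database. Compare PrimerProspector's weighted scores with unweighted mismatch totals, which may reflect the reads better.

2. Choose replicated extracts spanning your plots and sequence them with each pair under your survey conditions.

3. Add group-specific qPCR on those same extracts for Bacteroidetes and every other dominant or flagged group. This matters most, because your existing totals cannot reveal a distorted composition. Calibrate with plasmids, verify efficiencies and melting curves, and add a second total-bacteria assay if possible.

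4. Calculate R = read share / (group copies / total bacterial copies), and rank-correlate the two sets of shares. An R above one by more than replicate noise indicates an excess, and one similarly below indicates a deficit. A single excess lowers all your other model inputs.

5. Assign taxonomy within each amplicon length peak, and check that your cleanup keeps real short products.

6. Select the pair that best combines agreement with qPCR, richness at equal depth, consistent replicates and few organelle reads. Resolve consequential discrepancies by shotgun sequencing or a mock community, as qPCR is also primer dependent.

Multiply read shares by totals where the methods agree. Otherwise, resequence with the better pair or use verified group qPCR directly. There is too little evidence to treat R as a general correction factor, so run the model with both estimates wherever doubt remains.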